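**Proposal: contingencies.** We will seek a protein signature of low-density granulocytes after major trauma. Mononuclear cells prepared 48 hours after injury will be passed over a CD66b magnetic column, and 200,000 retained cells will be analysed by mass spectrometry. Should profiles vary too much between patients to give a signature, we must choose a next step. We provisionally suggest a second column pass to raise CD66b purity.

**Review.** Both the method and its fallback trust the same marker to be exclusive under abnormal conditions. When another lineage really carries a marker, selecting again can simply collect that lineage again. Zebrafish workers face this with the macrophage reporter mpeg1.1:GFP, which several other immune cells express. Their sorted cells look pure on reanalysis, while foreign genes are attributed to macrophages.

Here a variable admixture of monocytic cells could produce the scatter, and might survive your second column. You could then abandon a real signature, or mistake differences in composition for patient subtypes.

Such mixtures occur in sepsis: CD66b selection from mononuclear cells can take CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytic cells, and both satisfy the purity gate. Whether trauma does the same needs checking. From the first patient onward, stain input and product for viability, CD66b, CD14 and CD15, and record each population's share. If monocytic cells are present, replace the second pass with CD14 depletion before selection, then restain. If they caused the variation, monocyte proteins should fall and the profiles should agree better.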